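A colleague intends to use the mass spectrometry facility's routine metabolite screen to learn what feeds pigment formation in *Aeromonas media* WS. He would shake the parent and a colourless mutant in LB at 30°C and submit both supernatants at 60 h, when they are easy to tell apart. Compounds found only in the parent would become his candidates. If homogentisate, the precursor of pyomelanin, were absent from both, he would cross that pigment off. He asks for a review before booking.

The comparison is sensible, but at 60 h it can miss the compound that distinguishes the strains. With WS in shaken LB at 30°C, homogentisate peaks near 24 h and falls below HPLC detection by 48 h, while colour increases to about 72 h. The parent could thus look just like a mutant that never made any. Whether this spectrometer could pick up a late trace is an open question, and he should not stake the identification on it.

He should harvest both strains at 24 h. After removing the cells, he should add 100 µL of glacial acetic acid per mL, spin again and keep the samples at −20°C until submission. He should request negative-ion detection at m/z 167, with retention time matched to a homogentisate standard, and include a portion spiked before preparation.

Any L-DOPA in the screen would not establish a different melanin, as *Aeromonas* cultures without pigment can also contain it. The deciding test is to delete and restore *hppD*, the gene for the homogentisate-forming enzyme, which in WS removes and returns both precursor and colour. I recommend booking the screen with the 24 h samples.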